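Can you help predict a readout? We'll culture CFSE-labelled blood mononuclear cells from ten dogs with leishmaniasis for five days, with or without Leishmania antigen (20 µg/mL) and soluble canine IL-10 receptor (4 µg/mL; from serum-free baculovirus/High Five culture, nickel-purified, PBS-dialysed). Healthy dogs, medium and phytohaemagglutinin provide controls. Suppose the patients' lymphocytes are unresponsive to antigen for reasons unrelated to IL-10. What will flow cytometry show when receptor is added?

Dye dilution was developed largely with mouse and human lymphocytes, and it relies on cells labelling evenly, surviving culture and dividing when stimulated. Canine lymphocytes meet those requirements. Cells from sick dogs may survive less well, but a live lymphocyte gate and the phytohaemagglutinin wells will show whether they can still divide. IL-10 blockade additionally relies on IL-10 being the restraint, which you have supposed it is not.

Could the receptor preparation stimulate cells by itself? Endotoxin is chiefly a problem with proteins made in E. coli, whereas yours comes from serum-free insect culture, leaving only incidental contamination from buffers or columns. Even then, LPS mainly activates monocytes and is a poor mitogen for canine lymphocytes, unlike mouse B cells. Enough to mimic a recall response is unlikely. Residual baculovirus or insect protein could also provide some innate stimulation, but nickel purification should reduce these considerably, and any substantial mitogenic effect would appear with receptor alone and in the healthy dogs.

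Expect essentially no change when you add receptor. Patient lymphocytes given antigen plus receptor should remain mostly in a single undivided, CFSE-bright peak, with a CFSE-low fraction similar to that with antigen alone, receptor alone or medium, roughly a few percent. Unexposed healthy dogs should also stay near background. Phytohaemagglutinin should produce clear dye dilution, although it may be weaker in the sickest patients.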